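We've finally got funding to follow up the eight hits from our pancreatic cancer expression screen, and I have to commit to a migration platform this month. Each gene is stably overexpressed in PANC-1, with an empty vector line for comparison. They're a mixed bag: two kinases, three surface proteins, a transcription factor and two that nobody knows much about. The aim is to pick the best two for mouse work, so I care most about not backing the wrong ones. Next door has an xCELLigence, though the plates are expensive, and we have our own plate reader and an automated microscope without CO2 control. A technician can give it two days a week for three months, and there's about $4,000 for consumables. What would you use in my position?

I'd use ordinary 24-well transwells with 8 µm pores, fixed, stained with DAPI and counted on your automated microscope. Fixed endpoints need no CO2, and inserts are cheap enough for the independent repeats that protect you from backing the wrong gene.

Spend two weeks confirming expression, testing for mycoplasma and piloting all nine lines. Start with about 20,000 cells in serum-free medium above 10% FBS for 4, 8 and 16 hours. Choose the earliest time when the vector line gives modest counts with room to increase and every line is still mostly single cells before swabbing. If a gene increases cell-cell adhesion, as a surface protein might, cells can hold each other on top in a long, crowded assay and hide a good hit. If counts are low, image the whole membrane before adding cells or time. This fits two consecutive technician days if someone else splits and starves the cells beforehand.

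Then run all nine lines in triplicate on three separate weeks, with coded samples and fixed imaging positions. Add duplicates at 200,000 cells, fixed at the same time, to check whether crowding matters in your lines. With pilots and serum-free controls, that's about 190 inserts, or roughly $1,300 to $1,900 depending on your pricing. Plate each suspension in parallel for a viability assay on your reader, so that growth or loading differences don't pass for migration. Rank by effect size and consistency against the same day's vector control, keeping the densities separate. If they disagree, the sparse result better reflects individual motility.

Take the top three or four into Matrigel invasion and a different assay, such as spheroid invasion in collagen, photographed daily and returned to the incubator. Allow about $1,500. Use the remainder for culture costs and for retesting independently derived pools of the finalists and vector, since a quirk of one stable line will reproduce beautifully on any platform. Start those pools as soon as leaders emerge. I'd choose the two that hold up in fresh cells and both assays, using knockdown in a high-expressing line as a tiebreaker if time permits.

The xCELLigence would be better if timing were your main question, but impedance also reflects adhesion and spreading, which your surface proteins could well change. Gap closure is a cheaper second assay if spheroids prove awkward, provided you control for proliferation. I'd only move to 96-well inserts on the plate reader if you had many more lines.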